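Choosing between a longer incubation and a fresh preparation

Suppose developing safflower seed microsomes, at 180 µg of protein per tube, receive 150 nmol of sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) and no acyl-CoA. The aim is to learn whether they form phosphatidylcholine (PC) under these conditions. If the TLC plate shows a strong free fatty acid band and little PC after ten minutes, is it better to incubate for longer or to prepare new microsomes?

The bands record a competition for LPC. Hydrolysis releases its labelled chain as free fatty acid, while transacylation puts that chain into PC. In these membranes, oleoyl-LPC near the endogenous level goes mainly to PC, but a large excess can go mainly to fatty acid. Support for the high-dose effect is thin, and its cause and threshold are unknown.

This assay contains about 830 nmol of LPC per mg of protein, some 75 times the recommended dose. Neither proposed fix changes that, so test the dose on the existing preparation first.

1. Measure endogenous LPC and add a comparable amount. For 180 µg of safflower protein, use 2 nmol in 0.1 M phosphate, pH 7.2, at 30 °C.

2. Set up 1 and 10 times the pool beside the original 150 nmol, keeping protein constant and including a heated-membrane blank. Without a pool measurement, use 1.8 and 18 nmol per tube.

3. Stop within 16 minutes, and before the substrate is exhausted.

4. Run the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3). Dry it, then run it to the top in heptane/diethyl ether/acetic acid (70:30:1).

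5. Count diacylglycerol (DAG) along with PC, fatty acid and remaining LPC. Leaving it out can lose around a quarter of the product label. Its origin in new PC is probable but unproven, so show the PC total both with and without DAG.

6. Check the PC with phospholipase A2. Substantial sn-2 label supports transacylation, whereas label mostly at sn-1 fits acylation by residual acyl-CoA.

7. Treat amounts corrected for label dilution, about twofold at the lowest dose, as estimates. Native and added LPC may not mix completely or react alike.

Expect some fatty acid even at the low dose. If the proportions are the same throughout, keep the original dose and then look into the preparation. If lowering the dose shifts them towards PC, keep these microsomes, assay near the pool, and report the effect of dose.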